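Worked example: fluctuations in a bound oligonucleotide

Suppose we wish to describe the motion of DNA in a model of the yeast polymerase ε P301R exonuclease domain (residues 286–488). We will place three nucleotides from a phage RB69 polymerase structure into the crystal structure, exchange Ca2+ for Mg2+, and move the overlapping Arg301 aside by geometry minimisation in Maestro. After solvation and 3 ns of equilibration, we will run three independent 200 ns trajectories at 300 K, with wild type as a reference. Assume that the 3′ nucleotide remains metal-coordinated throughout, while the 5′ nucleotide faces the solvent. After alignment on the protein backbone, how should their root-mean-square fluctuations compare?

The main thing I would weigh is the repositioning of Arg301. Minimisation only relieves the local clash, so it could leave the arginine in a conformation it rarely adopts unaided, and 3 ns of equilibration would not necessarily undo that. This matters if you want to claim that the mutant binds DNA readily, since the runs begin with the cost of entry already paid. Your question, however, is about motion once the DNA is bound. To reverse the ordering, the arginine would have to make the 3′ nucleotide swing more widely than a solvent-facing end while it remained attached to the metal. Some extra jostling is plausible, but that much is unlikely.

You should also consider that Mg2+ exchanges ligands very slowly on a 200 ns timescale, so persistent coordination is weak evidence of affinity. It nevertheless provides the anchor you have assumed. That anchor holds the phosphate most tightly, leaving the base some freedom, while the 5′ base could be quietened by stacking on its neighbour or briefly touching the protein. These effects could narrow the difference in an individual run, but are unlikely to erase it for a nucleotide that stays exposed. Aligning on the protein retains the swinging of the whole strand in the fluctuation, which adds most to the free end.

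You should see a clearly larger RMSF for the 5′ nucleotide than for the 3′ nucleotide, with the middle one probably in between. As rough estimates, I would expect 0.5–1.5 Å at the 3′ end and 2–5 Å at the 5′ end, with the latter varying more among trajectories. Wild type should show the same ordering if it is anchored in the same way. Compare equivalent sugar and phosphate atoms, and describe the result as the motion of a modelled bound state.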